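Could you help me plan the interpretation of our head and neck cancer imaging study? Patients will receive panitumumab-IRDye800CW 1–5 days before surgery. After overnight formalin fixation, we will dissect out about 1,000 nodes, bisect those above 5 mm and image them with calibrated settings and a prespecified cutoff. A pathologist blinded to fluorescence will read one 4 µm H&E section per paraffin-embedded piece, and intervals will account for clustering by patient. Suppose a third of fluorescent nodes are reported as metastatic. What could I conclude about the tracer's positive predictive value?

The main question is whether your reference standard could be mislabelling correct detections. A 4 µm section samples a tiny fraction of a node, so some small metastases will be missed. However, what matters is whether the section intersects a deposit, and deposits several millimetres across will usually be cut. The misses will mostly be micrometastases and isolated tumour cells, which also contribute the least fluorescence.

Suppose 120 nodes fluoresce and 40 are reported as metastatic. Raising the predictive value to even one half would require hidden tumour in 20 of the other 80, and reaching 80% would require 56. As a rough estimate, deeper sectioning might convert a few percent of routinely negative nodes. Even allowing 5–15% in this enriched group, you would gain 4–12 nodes, giving about 37–43%.

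There are also good reasons for tumour-free nodes to glow. Antibody leaking from the primary drains into regional nodes, macrophages take it up, and thicker nodes return more signal from blood and interstitial tracer. These are real false positives for metastasis, and they can readily account for most of the discordance.

You could therefore conclude that the positive predictive value is about one third against routine histopathology, with your clustered interval, and that exhaustive sectioning would probably raise it only modestly. Most fluorescent nodes would really be tumour-free. The figure applies to this cutoff, dosing window and nodal prevalence, in fixed specimens. Report it alongside sensitivity and negative predictive value, since the tracer could still be very useful for prioritising nodes for pathology. Step sections with cytokeratin staining on a sample of fluorescent and dark negative nodes would quantify the small correction, but your conclusion does not depend on them.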